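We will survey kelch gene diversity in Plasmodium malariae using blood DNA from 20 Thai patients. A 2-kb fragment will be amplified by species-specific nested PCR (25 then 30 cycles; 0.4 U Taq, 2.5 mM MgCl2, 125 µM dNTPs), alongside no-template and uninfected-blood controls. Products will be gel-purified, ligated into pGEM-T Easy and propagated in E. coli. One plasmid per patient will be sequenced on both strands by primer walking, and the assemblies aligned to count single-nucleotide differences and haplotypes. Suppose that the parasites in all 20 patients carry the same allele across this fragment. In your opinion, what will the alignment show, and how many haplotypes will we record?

Each plasmid descends from a single PCR product molecule, so any copying error in that molecule is inherited by the whole colony. Direct sequencing of a PCR product averages out scattered errors, whereas cloning preserves them. Both plasmid strands will agree on the wrong base, and the negative controls will remain clean because they test only for contamination and nonspecific amplification.

The question is whether such errors are frequent enough to matter. Taq lacks proofreading and makes roughly 2 × 10⁻⁵ to 1 × 10⁻⁴ errors per base per doubling. Allowing for plateau, the 55 cycles might represent about 30 effective doublings. Across 2,000 bases, that gives roughly one to six errors per clone. Even at the low end, only about 30% of clones would be error-free, and at the high end almost none would. Recovering a single haplotype reliably would require an error rate around a thousand times lower, which the modest dNTP concentration cannot deliver.

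Mutation during propagation in E. coli is another possible source, but replication there is many orders of magnitude more accurate, so its contribution should be negligible.

The alignment will therefore probably show a few substitutions in most sequences, totalling roughly 25 to 120 variable sites. Nearly all will be singletons, with an excess of A-to-G and T-to-C transitions, and many will change an amino acid. The survey will record roughly 15 to 20 haplotypes although only one exists, while the consensus of the alignment should recover the true allele. To measure real diversity, the purified PCR products should be sequenced directly, preferably after amplification with a proofreading polymerase, and each variant confirmed in an independent PCR. If cloning is retained, several clones per patient from separate reactions are needed, with A-tailing of any blunt products before ligation.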